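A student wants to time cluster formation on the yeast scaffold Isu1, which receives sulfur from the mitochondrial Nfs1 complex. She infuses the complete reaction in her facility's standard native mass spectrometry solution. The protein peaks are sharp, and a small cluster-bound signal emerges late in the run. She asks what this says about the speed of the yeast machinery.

Calling the machinery slow could blame the proteins for their solvent. The observed rate equals the reference rate multiplied by the fraction of activity the buffer preserves, and spectra cannot separate those factors. For bacterial IscS and IscU, standard ammonium acetate inhibits assembly, while 200 mM ammonium formate at pH 8.0 supports it, though less well than Tris/NaCl. Yeast may differ. Therefore, follow assembly anaerobically by circular dichroism in all three buffers, divide each initial slope by the Tris/NaCl slope, and spray from the volatile buffer that preserves more activity.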